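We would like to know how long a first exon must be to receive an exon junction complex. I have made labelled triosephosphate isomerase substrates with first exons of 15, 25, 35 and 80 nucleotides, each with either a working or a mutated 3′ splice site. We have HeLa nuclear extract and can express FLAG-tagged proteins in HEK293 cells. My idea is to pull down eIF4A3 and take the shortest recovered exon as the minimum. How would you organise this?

Base the minimum on recovery in 1% Empigen BB. In mild buffer, eIF4A3 can bring down even your stalled 15-nucleotide construct, probably through spliceosomal proteins, although deposition requires a site 20–24 nucleotides upstream of the junction. Your minimum would come out too short.

Empigen removes that signal but spares deposited complexes, in which ATP-bound eIF4A3 grips the RNA and MAGOH–Y14 keeps it closed. Even Y14, attached indirectly, still recovers mRNA without crosslinking, giving you a second bait.

1. Prepare HEK293 extracts expressing wild-type FLAG-eIF4A3, wild-type FLAG-Y14 or the tag alone. Add an intronless RNA to your substrate panel.

2. Mix each extract with nuclear extract, add RNA and splice for about two hours. Baits added afterwards will barely enter the complex.

3. Save input, then divide each uncrosslinked reaction equally.

4. Bind and wash one portion on anti-FLAG beads in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Treat the other identically, but include 1% Empigen in the binding step and in every wash.

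5. Release the RNA with proteinase K, extract it and run it next to input equivalent to 12% of one portion.

6. Calculate each species' recovery as [(bait signal − tag-only signal) ÷ input signal] × 0.12.

7. Check the ends of the series. Both baits should recover spliced and stalled 80-nucleotide-exon RNAs in either buffer. The stalled 15-nucleotide construct should appear only with eIF4A3 in mild buffer. Its spliced counterpart and the intronless RNA should remain near background throughout.

8. Report the shortest tested exon that both baits recover in Empigen.

Support for this resistance is qualitative and comes from a single substrate family. Use your paired 80-nucleotide samples to measure detergent losses before interpreting faint bands at intermediate lengths.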